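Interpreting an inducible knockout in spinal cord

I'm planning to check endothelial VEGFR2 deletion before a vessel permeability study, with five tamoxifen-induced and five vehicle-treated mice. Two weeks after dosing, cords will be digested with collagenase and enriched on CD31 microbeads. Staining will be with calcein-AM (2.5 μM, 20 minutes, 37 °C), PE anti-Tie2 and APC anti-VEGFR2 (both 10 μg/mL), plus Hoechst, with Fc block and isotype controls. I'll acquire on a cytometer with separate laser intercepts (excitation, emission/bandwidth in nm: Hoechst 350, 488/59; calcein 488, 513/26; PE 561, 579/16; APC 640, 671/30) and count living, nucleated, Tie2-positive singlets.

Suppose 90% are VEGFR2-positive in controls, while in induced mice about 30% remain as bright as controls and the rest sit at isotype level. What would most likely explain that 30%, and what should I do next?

The shape of the distribution is the best clue. Recombination happens cell by cell, so incomplete induction leaves some cells without receptor and others with a normal amount. Residual protein in deleted cells would give dim staining, and VEGFR2 turns over within hours, so very little should survive two weeks.

Could spillover create the bright population? Calcein at 2.5 μM will be intense, but it is essentially unexcited at 561 or 640 nm, and the separate intercepts keep its emission apart from the PE and APC readings. PE is also barely excited at 640 nm. Moreover, the VEGFR2-negative cells carry the same calcein, Hoechst and PE stains, yet sit at isotype level. Spillover cannot reasonably explain the split.

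CD31 enrichment, Tie2 staining and control-level VEGFR2 together identify the bright cells as endothelium. A fall from 90% to 30% means that about two thirds of the normally positive cells have lost the receptor, which is a credible efficiency for an inducible Cre.

The remaining 30% are therefore most likely endothelial cells that escaped complete recombination. Record the deletion efficiency for each mouse and go ahead with the permeability study using the same dosing and interval. Describe the model as a mosaic knockout with roughly 67% loss, and choose group sizes that allow for a smaller effect than complete deletion might give.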